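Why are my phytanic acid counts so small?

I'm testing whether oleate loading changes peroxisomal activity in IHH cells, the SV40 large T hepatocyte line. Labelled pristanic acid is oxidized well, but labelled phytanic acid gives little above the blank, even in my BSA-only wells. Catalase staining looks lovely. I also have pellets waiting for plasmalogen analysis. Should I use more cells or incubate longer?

Those counts depend on phytanoyl-CoA hydroxylase reaching the peroxisome, which requires PEX7, the receptor for PTS2 targeting signals. IHH has no detectable PEX7. Pristanic acid enters downstream of the hydroxylase, and catalase uses PTS1 import, so both look fine. Scaling up won't repair the block.

Move your oleate experiment to HepG2 or control skin fibroblasts. Expect those IHH pellets to be poor in plasmalogens too, since alkyl-DHAP synthase also needs PEX7. Do that part in fibroblasts. HepG2 plasmalogens vary between labs and can be very low, so before trusting yours, run it beside fibroblasts and compare the ratio of C16:0 dimethylacetal to C16:0 methyl ester.

The IHH finding traces to just one stock, so do check your own. Stain for thiolase and catalase with HepG2 alongside. Hazy thiolase with dotted catalase points to failed PTS2 import, whereas an isolated hydroxylase fault would leave thiolase dotted. Follow up with a PEX7 blot. If you add PEX7 back, measure metabolic recovery before calling the cells normal.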